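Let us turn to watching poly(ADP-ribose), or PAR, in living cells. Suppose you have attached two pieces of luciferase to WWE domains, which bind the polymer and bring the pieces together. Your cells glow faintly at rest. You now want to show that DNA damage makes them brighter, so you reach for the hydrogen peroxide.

Peroxide both triggers PAR and, in excess, suppresses the light that reports it. After thirty minutes, brightness increases from roughly 12.5 to 50 micromolar, then drops. Borrow the hundreds of micromolar used for blots, and a healthy sensor can look broken. So double your way from about 3 to 200 micromolar and stay on the uphill side, because that ceiling comes from one cell type. Run the nonbinding R163A mutant too, dividing each line's signal by its vehicle value. If only the sensor climbs, that is PAR. If both sink, that is interference.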